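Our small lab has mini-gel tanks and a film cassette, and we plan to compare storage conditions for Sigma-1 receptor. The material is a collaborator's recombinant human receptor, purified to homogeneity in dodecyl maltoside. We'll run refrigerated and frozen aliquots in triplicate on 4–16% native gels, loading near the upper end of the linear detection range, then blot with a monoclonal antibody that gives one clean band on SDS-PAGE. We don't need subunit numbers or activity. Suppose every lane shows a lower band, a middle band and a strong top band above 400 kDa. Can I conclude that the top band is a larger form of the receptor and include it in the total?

The first issue is whether anything other than receptor could produce that band. In a lysate, a cross-reacting protein or a complex with other partners would be a serious possibility. Your material is purified to homogeneity and the antibody gives one clean band on SDS-PAGE, so there is no credible alternative source for a strong signal.

Its position is less informative than its identity. Bound dodecyl maltoside, shape and charge all affect native migration, so 400 kDa is only an apparent mass. However, the three bands come from the same detergent solution, and one micelle around a roughly 25 kDa subunit would hardly explain the slowest. Sigma-1 receptor readily oligomerizes, making a larger assembly the natural reading. It could be an ordered oligomer or a small aggregate, but either is receptor, and you need neither stoichiometry nor activity. Since it appears in refrigerated aliquots too, it is not solely a product of freezing.

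Adding it to the total raises the possibility of film saturation, but you are loading within the linear range. Large species may also transfer less efficiently or expose fewer epitopes than small ones. If freezing moves receptor between bands, the summed signal could therefore change without any protein being lost. That limits treating the sum as an absolute mass, but the redistribution would be visible in your triplicates and would itself be a storage effect. Leaving out the top band would create a worse error, because any receptor that assembled during storage would seem to have vanished.

Yes, you can call it a larger form of the receptor and include it in the total immunoreactive signal. The risk of misidentifying it is very small, and the comparison can go ahead as planned.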